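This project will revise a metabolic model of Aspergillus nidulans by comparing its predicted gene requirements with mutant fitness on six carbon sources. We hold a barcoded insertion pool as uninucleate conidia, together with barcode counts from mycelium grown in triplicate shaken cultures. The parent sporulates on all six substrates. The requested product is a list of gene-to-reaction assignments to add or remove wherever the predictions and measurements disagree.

A hasty revision would rewrite correct reactions to fit noise. Fitness from submerged mycelium can correlate at only around 0.1 between replicates, even when familiar pathway genes behave properly. We will calculate those correlations for the existing counts, but base model edits on spores harvested from agar, where about 0.6 is a reasonable expectation.

Fresh conidia will supply a starting reference and inocula for replicate plates of each substrate and a matched glucose control. We will collect the mature new conidia, mix them within replicates, and sequence their barcodes. Each gene's score will be its average log2(final relative abundance / reference relative abundance).

A substrate requirement must score below −1.5, with score divided by standard error below −3, against both the inoculum and glucose. This keeps general sporulation genes from being assigned to catabolic reactions. Unscored genes will prompt no edits.

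The advantage of plates has narrow support and an unproven cause, so we will first check reproducibility and known mutants on one substrate. Each edit will require confirmation with an individual mutant.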